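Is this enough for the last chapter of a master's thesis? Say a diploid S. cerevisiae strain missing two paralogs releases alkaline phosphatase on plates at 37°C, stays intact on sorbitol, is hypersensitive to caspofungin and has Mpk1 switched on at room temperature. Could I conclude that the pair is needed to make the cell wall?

Not yet. Another paralog pair, RGC1 and RGC2, gives that picture when deleted in diploid S288c, and trapped glycerol is the cause. Those cells actually lyse slowly in Zymolyase.

Run a Zymolyase time course and, above all, assay internal glycerol per A600 in unstressed, log-phase YPD cells against wild type and fps1Δ. With a several-fold excess, see whether deleting GPD1 plus GPD2 relieves your phenotypes. Do likewise in a known wall mutant, since rescue alone cannot exclude a wall defect. Until you have the glycerol result, write "wall stress" in your conclusion.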